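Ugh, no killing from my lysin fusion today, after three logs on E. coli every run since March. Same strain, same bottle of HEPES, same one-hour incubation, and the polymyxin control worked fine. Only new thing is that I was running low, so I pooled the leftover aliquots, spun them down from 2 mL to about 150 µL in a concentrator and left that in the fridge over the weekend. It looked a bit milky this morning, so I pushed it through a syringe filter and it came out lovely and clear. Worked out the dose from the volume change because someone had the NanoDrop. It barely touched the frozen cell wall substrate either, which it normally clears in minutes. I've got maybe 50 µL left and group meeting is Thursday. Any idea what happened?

Your protein almost certainly precipitated in the concentrator or over the weekend, and the filter then removed it. The milkiness was the lysin, so the dose you calculated from the volume change was probably far too high. Losing activity on the cell wall substrate fits, and the polymyxin control says the killing assay is fine.

Less likely, it stuck to the concentrator or filter membrane, or ran through a damaged or wrong-cutoff concentrator. It could also be soluble but inactive. Here's what I'd do:

1. Measure A280 on 2 µL against storage buffer and run a few microlitres on a gel, alongside the flow-through if you kept it. You expected about 13 times the starting concentration. A faint band confirms loss, and a band in the flow-through means you can recover it with a new concentrator.
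2. If useful protein remains, test it on the cell wall substrate at the measured dose before repeating the killing assay. Plenty of protein with no clearing means it's inactive.
3. Start a fresh prep today, from a frozen pellet if you have one. I wouldn't count on rescuing active protein from the filter.
4. Keep the new batch near the concentration that has worked since March, and snap freeze single-use aliquots. If you must concentrate it, try a small portion first with 300 to 500 mM NaCl and 10% glycerol, mixing between short spins. Match the salt carryover in your controls and keep it low, since salt can suppress killing.

If a sample turns cloudy again, spin it for ten minutes at top speed in a cold microfuge, keep the pellet and measure the supernatant. A syringe filter can swallow much of a 150 µL sample anyway.

For Thursday, your results since March still stand. Show those, with the gel if it's ready, and describe this as a probable solubility limit.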